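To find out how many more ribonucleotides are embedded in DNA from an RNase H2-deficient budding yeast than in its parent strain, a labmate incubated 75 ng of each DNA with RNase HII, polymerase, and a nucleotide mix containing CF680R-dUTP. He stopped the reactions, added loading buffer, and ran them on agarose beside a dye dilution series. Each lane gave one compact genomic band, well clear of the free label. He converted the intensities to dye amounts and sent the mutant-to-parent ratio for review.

The measurement needs repeating with a P30 gel-filtration spin column between stopping and loading. CF680R-dUTP preparations can include fluorescent impurities with the same gel mobility as genomic DNA, so a compact band is no proof of incorporation. The dilution series cannot tell the two sources apart. As a matter of arithmetic, background equal to the parent's true signal would turn a ninefold difference into a fivefold one. His dye amounts are upper limits, and his ratio is probably too low.

He should redo it as follows.

1. Keep CF680R-dUTP, whose much stronger signal suits inputs below 100 ng. Atto680-dUTP is an option at 100–500 ng, although some batches have the same problem.

2. Digest and label in one tube. For each strain, add a matched reaction without RNase HII, along with no-polymerase and no-DNA controls containing the complete dye dose.

3. Put every stopped reaction through the column and collect the DNA in the flow-through. This is the change that matters most.

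4. Load unpurified duplicates of the no-polymerase and no-DNA controls as well. Neither the identity of the impurities nor their share of the signal is established, so these lanes show what his batch contributes. The no-DNA lane exposes comigrating material, and the no-polymerase lane also includes anything clinging to DNA. If the purified versions are not close to blank, purify again.

5. Determine DNA amounts after cleanup, since columns differ in recovery. With in-gel standards, compute dye per microgram as (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band).

6. Subtract each strain's value without RNase HII to remove preexisting nicks, then divide mutant by parent.

7. Confirm a linear response by mixing the two DNAs in several proportions, always totaling 75 ng.

He should report a relative difference. Several labels can enter at each nick, so counting ribonucleotides requires calibration against DNA of known nick density.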